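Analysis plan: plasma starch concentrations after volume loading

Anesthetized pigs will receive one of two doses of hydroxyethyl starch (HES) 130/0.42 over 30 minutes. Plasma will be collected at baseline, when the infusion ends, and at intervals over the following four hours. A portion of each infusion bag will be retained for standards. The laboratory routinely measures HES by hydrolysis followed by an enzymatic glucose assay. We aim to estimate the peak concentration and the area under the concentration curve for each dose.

A curve taken straight from the routine assay would understate both outcomes, with the peak already too low. The enzymes detect only unsubstituted glucose, so calibration against the bag requires an unchanged degree of substitution (DS), the fraction of glucose units bearing hydroxyethyl groups. DS rises in the circulation, probably because lightly substituted material is cleaved and cleared first. Most of that rise occurs before the infusion ends.

1. We will digest plasma in hot alkali, precipitate HES with ethanol, hydrolyze it with acid, and neutralize. Infusate standards will be treated identically.
2. Each hydrolysate will be assayed enzymatically for unsubstituted glucose, U, and with o-toluidine for total glucose, T.
3. We will compare the infusate's U/T with 1 − DS₀, where DS₀ is its starting substitution. The expected value is 0.58.
4. Assay agreement will be checked in ice-cold baseline plasma spiked with infusate and processed immediately. The end-of-infusion sample will never serve as an agreement control or be used to rescale either assay.
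5. All reported concentrations, including the peak, will come from o-toluidine. We expect them to exceed enzymatic values by roughly 15–30% from the first post-infusion sample through four hours.
6. We will calculate DS = 1 − U/T from glucose values before conversion to HES. The corresponding ratio of o-toluidine to enzymatic HES is (1 − DS₀)/(1 − DS).
7. Within each dose, we will test the change from infusate to first sample separately from subsequent drift. Describing the onset would require additional draws during infusion.

Agreement in the spiked control alongside disagreement after infusion will support a real change in the polymer. Calculated DS cannot confirm this independently, because it comes from the same two readings. The expected gap rests on limited evidence for this product in pigs, so we will measure it in every sample and apply no fixed correction.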